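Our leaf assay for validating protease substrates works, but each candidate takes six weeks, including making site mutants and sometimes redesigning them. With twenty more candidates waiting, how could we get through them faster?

Take the mutants out of the first round. Clone all twenty in parallel into one tagged vector, then test each with active and catalytically dead protease on opposite halves of the same leaf, including a known substrate in each batch. Only those cut specifically need mutants.

For those hits, order the mutants together by synthesis. To reduce redesigns, check the planned mutant sequences for neighbouring sites first and make both a P1 substitution and a version with the whole motif replaced, since single changes can leave cleavage. If you use plum pox or turnip mosaic NIa and P5 is valine, add a P2/P1 double alanine mutant, since a P1 alanine may become P1' for a cut one residue upstream. If fragment sizes don't fit the prediction, map the cut by mass spectrometry before designing anything.

Sow weekly so plants never hold you up. If cloning is the slowest step and money allows, order the mutants with the wild types and accept wasting a few.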